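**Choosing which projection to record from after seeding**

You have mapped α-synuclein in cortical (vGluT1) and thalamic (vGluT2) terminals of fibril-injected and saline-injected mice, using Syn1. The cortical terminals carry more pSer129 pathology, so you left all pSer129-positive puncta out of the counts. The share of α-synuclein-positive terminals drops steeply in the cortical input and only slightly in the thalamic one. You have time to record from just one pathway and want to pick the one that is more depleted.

The pathway with the steepest drop also has the most aggregation, and your only readout binds residues 91–99, beside the fibril core. A covered epitope could therefore distort the ranking. Removing pSer129-positive puncta does not eliminate that possibility.

**Remedy.** Before committing to recordings, restain adjacent sections from all mice. Combine each terminal marker with Syn1 on one series and with an antibody to residues 130–140 on the next. Build masks from the marker only, check terminal density, and average background-corrected intensity within each mouse. Compute 100 × (1 − fibril mean / saline mean) for every pathway and antibody.

Choose the pathway that loses more intensity with both antibodies. Avoid ranking by positive counts, which can collapse after moderate dimming. If only Syn1 separates the pathways, treat the ranking as unresolved.

**If the antibodies disagree.** Masking has limited direct support, so test sensitivity too. With cutoffs set from their respective negative controls, the antibodies should label similar fractions in saline mice. Remember also that truncation can remove the C-terminal epitope.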